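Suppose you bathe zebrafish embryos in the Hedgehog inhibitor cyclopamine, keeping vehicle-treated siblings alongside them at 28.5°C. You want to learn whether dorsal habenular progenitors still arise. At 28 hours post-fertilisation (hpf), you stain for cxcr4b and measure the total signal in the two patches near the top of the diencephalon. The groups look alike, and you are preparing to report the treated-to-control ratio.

Start from the cells that contribute signal. Pineal projection neurons supply an amount P, and habenular progenitors supply H. If treatment spares the pineal and leaves a fraction f of habenular expression, the ratio is

R = (P + fH) / (P + H).

At 28 hpf, the pineal neurons form both visible patches, while H comes from a few left-sided cells or none. R therefore stays near 1 even when f is zero.

To recover f, first make H substantial by fixing at about 36 hpf, adjusted for drug-induced delay. This timing has modest support, so check that practically all stage-matched controls have habenular expression.

Next, remove P. Collect dorsal confocal sections of fluorescent cxcr4b with HuC/D and nuclear labels, draw the pineal boundary anatomically, and measure each habenula outside it. The ratio becomes fH/H = f, whether or not the drug affects the pineal.

Finally, because f describes only one transcript, confirm with habenular brn3a at 48 hpf. Losing both, with retinal cxcr4b and tectal brn3a intact, supports an early progenitor defect. Separating failed specification from delay or death takes further experiments.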